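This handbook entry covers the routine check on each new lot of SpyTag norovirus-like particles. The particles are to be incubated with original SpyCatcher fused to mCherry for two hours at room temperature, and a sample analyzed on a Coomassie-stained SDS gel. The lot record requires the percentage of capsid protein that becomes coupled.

1. Prepare the gel before the incubation ends. Prolonged storage of these samples after boiling in SDS inflates apparent coupling, a finding based on hands-on experience and not on published work.
2. Boil and load immediately, because conjugate formed later is indistinguishable from the real product.
3. Accept stored samples only if they match a fresh aliquot and separately boiled partners, mixed and stored identically, remain conjugate-free. These checks expose late coupling.
4. Divide the conjugate signal by the coupled plus uncoupled capsid signal, and enter the fresh lane's percentage in the lot record.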